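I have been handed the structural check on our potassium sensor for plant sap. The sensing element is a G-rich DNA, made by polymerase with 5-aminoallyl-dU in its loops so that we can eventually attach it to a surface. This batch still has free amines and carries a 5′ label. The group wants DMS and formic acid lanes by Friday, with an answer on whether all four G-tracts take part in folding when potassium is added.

I should put every aminoallyl-dU (X) on my band map, reading formic acid as A+G+X and DMS as G+X. If I expected thymine-like gaps, I would miscount, and a loop X beside a protected tract could persuade me that the tract was partly open.

I will anneal matched portions in 50 mM LiCl and 50 mM KCl, then give them about 1% DMS for two minutes at room temperature, keeping most strands uncut. After quenching and precipitation, they get 1 M piperidine at 90 °C for 30 minutes. Alongside go a ladder from this batch, untreated DNA and a piperidine-only sample.

Once a distinctive cluster fixes my numbering, the sequence will tell me which shared bands are X. Only guanines get a protection score, which is 1 − (potassium intensity / lithium intensity), using background-subtracted signals normalised to lane totals.

Support for X cleavage is narrow, and its strength relative to guanine is unknown, so I cannot identify it by darkness. A copy made with dTTP should resolve any doubtful bands.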